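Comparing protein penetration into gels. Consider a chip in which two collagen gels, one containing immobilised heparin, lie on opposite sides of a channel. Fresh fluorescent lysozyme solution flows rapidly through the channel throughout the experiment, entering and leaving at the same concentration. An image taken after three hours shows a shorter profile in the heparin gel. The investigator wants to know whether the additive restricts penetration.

A single late image can mislead when the source is a finite store, such as a soaked bead, which different surroundings may deplete unequally. Here, continuous flow presents both gels with the same concentration for all three hours, so the endpoint comparison is sound. Subtract each gel's blank background, plot intensity against distance from the channel, and compare profile areas and decay across replicate chips. A consistently steeper decline in the heparin gel can be attributed to the gel itself.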